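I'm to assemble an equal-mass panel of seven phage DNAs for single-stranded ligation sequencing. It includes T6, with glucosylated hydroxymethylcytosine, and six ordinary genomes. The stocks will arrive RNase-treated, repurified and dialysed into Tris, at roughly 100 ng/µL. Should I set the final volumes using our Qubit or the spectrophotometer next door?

The standard objection to absorbance is that RNA and free nucleotides inflate it, but this cleanup deals with those.

What bothers me more is asking a selective detector to compare chemical variants. Selectivity depends on features that a variant may lack, so some of it goes unreported. I remember that primers for a reference Mycoplasma gene miss its divergent second version without any sign of failure.

Here the dye might overlook part of the T6, and I'd crowd the panel with it. Qubit apparently under-reads the similarly modified T4 threefold, probably through dye interference. T4 then takes roughly two to three and a half times its allotted share after ligation, despite almost vanishing under multiple displacement amplification.

I can't assume that factor for T6. I'll read all seven on both instruments, where under-reading should show as a high absorbance-to-dye ratio for T6, and set the volumes from the spectrophotometer.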